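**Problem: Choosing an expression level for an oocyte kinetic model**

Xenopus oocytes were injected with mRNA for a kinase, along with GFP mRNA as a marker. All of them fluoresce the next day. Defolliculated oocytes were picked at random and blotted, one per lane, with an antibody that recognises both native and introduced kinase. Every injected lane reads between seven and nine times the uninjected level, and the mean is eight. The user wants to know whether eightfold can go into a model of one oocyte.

Check first how many cells contributed to each measurement. Here each lane holds one oocyte, so the blot already reports the kinase itself cell by cell. All the sampled cells rose by a similar amount, and eightfold is a sound input.

A mean becomes misleading when a lysate pools many cells and only some of them accumulate the protein. It then understates the rise in those cells and overstates it in the others. A marker that glows everywhere gives no protection, because two proteins can be translated or degraded differently. With pooled material, you would stain for the kinase and count the fraction of cells responding before assigning a per-cell value.

In this experiment, an unresponsive cell would have appeared as a lane near the uninjected level, and there are no such lanes. No additional staining or correction is needed.

**Action:** Quantify the bands as usual, within the linear range and normalised for loading. Set the kinase to eight times baseline, and use seven and nine to see how the observed spread affects the prediction.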